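Someone measuring ATP uptake into adrenal granule vesicles would naturally assume that one chloride concentration suits every assay. Yet the optimum moves with ATP, for unknown reasons, and too much chloride nearly abolishes uptake. More generally, a supposed constant may hold only in the mixture where it was measured.

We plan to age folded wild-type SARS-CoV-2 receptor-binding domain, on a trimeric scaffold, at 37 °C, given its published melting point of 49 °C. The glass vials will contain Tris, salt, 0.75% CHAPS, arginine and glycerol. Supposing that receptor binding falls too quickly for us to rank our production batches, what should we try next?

This plan also carries a number between mixtures, although abundant ingredients can change it. The match is in logic, with no shared mechanism implied.

| Part | Vesicles | Ageing test |
|---|---|---|
| Supposed constant | Best chloride level | Melting point |
| Changed condition | ATP concentration | Added detergent |
| False reading | Weak transporter | Poor batches |

In 0.75% CHAPS this domain melts near 37 °C, so about half would start unfolded. The detergent probably causes the 12 °C drop, but effects on other proteins are mixed, and must be measured afresh.

Next, record fluorescence melting curves from 20 to 95 °C with and without CHAPS. Repeat the hold with fresh samples below the onset of unfolding, at about 25 °C.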